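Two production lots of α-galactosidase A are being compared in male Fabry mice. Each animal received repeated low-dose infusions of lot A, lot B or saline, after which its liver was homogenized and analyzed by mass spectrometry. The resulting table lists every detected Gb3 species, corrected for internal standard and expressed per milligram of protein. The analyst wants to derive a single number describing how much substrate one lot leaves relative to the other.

Let untreated tissue contain an amount S of responsive Gb3 and an amount R of resistant Gb3. If a lot leaves a fraction f of the responsive material, the measured total is T = R + fS. The ratio between lots is therefore (R + fA × S)/(R + fB × S), which approaches one as R comes to dominate.

In Fabry mouse kidney, mono- and di-hydroxylated Gb3 make R roughly as large as S. Recovering fA/fB there requires comparing the non-hydroxylated sum and reporting the hydroxylated classes separately.

These samples, however, are liver, which lacks that hydroxylated pool. With R effectively zero, S cancels and the ratio of totals equals fA/fB. Ordinary total Gb3 gives the desired number.

Sum all species for each mouse and take natural logarithms. Calculate exp(mean log total for A − mean log total for B), and exponentiate the confidence limits of that difference as well. Give each lot's percent remaining as 100 × treated/saline. If both lots reach baseline, the ratio cannot rank them, and a smaller dose is needed.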